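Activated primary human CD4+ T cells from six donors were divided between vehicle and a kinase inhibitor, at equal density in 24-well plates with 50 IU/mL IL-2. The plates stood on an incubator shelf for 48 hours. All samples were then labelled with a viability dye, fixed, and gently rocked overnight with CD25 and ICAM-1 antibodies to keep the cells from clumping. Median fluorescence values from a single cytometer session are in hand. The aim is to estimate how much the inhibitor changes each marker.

Use the ordinary paired log ratio of inhibitor to vehicle. An extra baseline comparison is needed when living, activated CD4+ cells are agitated for days, since that can lower CD25 and ICAM-1 despite added IL-2. Reports on that effect are limited and mixed, so check it against static wells if you ever culture cells that way. Here the rocking began after fixation, when the cells could no longer change their activation state.

The calculation follows from how the signal arises.

1. Gate single cells that were alive before fixation. Their median fluorescence is approximately M = b + kN, where b is background, k reflects staining and detector sensitivity, and N is the amount of marker per cell.

2. Subtract the matching background to obtain F = kN. Shared staining conditions and instrument settings make k the same for both samples from a donor.

3. Let B be that donor's marker level in vehicle, and let T be the factor by which the inhibitor changes it. Then F(vehicle) = kB and F(inhibitor) = kBT.

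4. Consider whether another factor belongs in either expression. Had only the inhibitor wells been rocked during culture, their signal would be kBTA, with A representing agitation, and T could not be isolated. Both cultures stood still, so A = 1. Any effect of rocking on antibody binding is already included in k.

5. Divide to cancel k and B, then take logarithms: r = log2[F(inhibitor) / F(vehicle)] = log2(T).

6. For each marker, calculate the mean m and standard deviation s of the six donor values. If these are roughly normal, the 95% confidence interval is m ± 2.57 × s/√6, using five degrees of freedom.

7. Raise 2 to the power of the mean and of each limit to recover fold changes.

After the usual viability check, report these fold changes as the inhibitor's effect.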